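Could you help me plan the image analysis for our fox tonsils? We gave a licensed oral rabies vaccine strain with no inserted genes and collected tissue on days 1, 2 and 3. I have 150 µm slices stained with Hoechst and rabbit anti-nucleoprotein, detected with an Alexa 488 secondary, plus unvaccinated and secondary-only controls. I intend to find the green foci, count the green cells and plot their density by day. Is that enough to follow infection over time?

Yes, counting green cells is appropriate here. Green counts mislead when the colour comes from virus-encoded GFP, because from day 2 some tonsil cells contain abundant nucleoprotein without visible reporter. Your vaccine carries no reporter. Your green signal is the nucleoprotein stain itself, which is the marker that should define infection, so proceed as you intended.

1. Select slices at regular intervals through each tonsil, beginning at a random position. Keep the surface epithelium intact, because the foci are scattered along it.
2. Image both kinds of control with the settings you will use for the samples. Set a green threshold above tissue autofluorescence and nonspecific staining, and apply it consistently across days.
3. Make tiled overviews in the Alexa 488 channel and mark the foci. Record the area and depth examined, including stretches where you find nothing.
4. Take sequential stacks at 405 and 488 nm, with enough resolution to show cytoplasmic inclusions. Check that the antibody has reached the full depth you plan to count.
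5. Score each nucleated cell whose cytoplasm exceeds the threshold, counting it once even if it spans several optical planes. Flag loose debris and signal found only in phagosomes.
6. For each fox, divide the total number of positive cells by the total volume examined.
7. Plot these densities against day, showing every animal as its own point, since slices from one fox are not independent replicates.

Label the result as the density of nucleoprotein-positive cells. The protein can persist, so a claim that the cells are still producing virus would need another assay. If an animal's slices are negative, do not conclude from that alone that vaccination failed, as its antibody response is a separate measurement.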